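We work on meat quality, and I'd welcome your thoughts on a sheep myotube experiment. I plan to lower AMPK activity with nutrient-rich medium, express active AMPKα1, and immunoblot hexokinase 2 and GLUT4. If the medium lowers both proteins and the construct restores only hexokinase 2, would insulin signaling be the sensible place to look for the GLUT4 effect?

Look at AMPKα2 first. Your construct supplies one of two catalytic isoforms, and restoring hexokinase 2 doesn't show that it can do the other's work. JNK isoforms divide their outputs in cultured pancreatic cancer stem-like cells, where Sox2 mainly needs JNK1 and survivin mainly needs JNK2. For sheep AMPK, treat a similar division as a hypothesis.

1. In ordinary medium, silence α1 and α2 separately, alongside a nontargeting siRNA. Blot both subunits, hexokinase 2 and GLUT4. This is the most informative comparison. If GLUT4 follows neither subunit, try silencing both.
2. Silence their shared upstream kinase, LKB1, with two siRNAs, in both media. This asks whether the response needs their common input.
3. Inhibit AMPK as a whole in ordinary medium, using two unrelated inhibitors separately because each can have other targets.

If the subunits divide the work, hexokinase 2 should fall mainly with α1 loss and GLUT4 with α2 loss. On seeing that, make active α2 in rich medium your next experiment, to test whether the medium acts through it.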